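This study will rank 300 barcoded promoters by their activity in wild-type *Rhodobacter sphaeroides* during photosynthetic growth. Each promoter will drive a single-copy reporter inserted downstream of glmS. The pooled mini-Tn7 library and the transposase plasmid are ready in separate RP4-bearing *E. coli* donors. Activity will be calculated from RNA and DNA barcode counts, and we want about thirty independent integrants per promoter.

Most people would simply mix both donors with the recipient, but that can yield no integrants here, leaving nothing to rank. We will pre-express tnsABCD in the recipient from a curable pBBR1 plasmid and include a counterselectable pEVS104 helper strain, which improves recovery despite the donors' RP4. Because evidence is limited, a pilot will measure resistant CFU per viable recipient. We will plate at least 9,000 divided by that frequency in recipients. Before ranking, we will cure the plasmid, verify its loss and recheck barcode coverage, reporting missing promoters as unmeasured.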